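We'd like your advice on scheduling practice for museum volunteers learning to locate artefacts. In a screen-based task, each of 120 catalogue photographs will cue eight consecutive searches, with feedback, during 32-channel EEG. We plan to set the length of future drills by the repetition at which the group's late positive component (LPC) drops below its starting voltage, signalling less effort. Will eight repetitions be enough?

That depends first on your stopping rule, which equates lower voltage with a smaller response. Such a rule works for positive waves, but a negative wave moves upwards as it dies away, so the criterion may never be met.

Simple shapes do give a declining LPC. Object photographs, for reasons still unclear, can give a frontocentral negative slow wave that wanes instead. Your volunteers would appear to struggle more as they improved, and you would keep lengthening the drills.

Before fixing a number, pilot the task with averaged mastoids. Pool repetitions and check polarity and location at Fz, Cz and Pz and on a 475–700 ms map. If the wave is a frontocentral negativity, follow its signed mean at Cz and count a rise as a reduction, scoring the N2 (200–250 ms) and N400 (350–450 ms) on their own. It isn't a pure effort measure, so accept eight repetitions only if search speed and accuracy also level off by then.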